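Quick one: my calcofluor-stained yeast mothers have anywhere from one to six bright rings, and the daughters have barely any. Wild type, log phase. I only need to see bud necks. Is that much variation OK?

Yes, that is just what wild type should look like. The rings are bud scars, and a mother gains one each time she releases a daughter, so a cell with six has simply divided more often than a cell with one. New daughters have only a birth scar, which contains little chitin and stains faintly. In log phase, roughly half the cells will have no bud scars, a quarter will have one, and progressively fewer will have more.

To pick out the current neck, find the bud in brightfield or DIC, then look for the bright collar at the constriction joining it to the mother. Old scars look like empty rings or craters with nothing attached. In haploids they usually cluster beside the active neck, while in diploids they can lie at both poles, so focus up and down or take a short z-stack if they overlap. A daughter with one bright ring may just be starting her first bud, because the chitin ring forms shortly before emergence.

If you can already see the necks clearly, keep your staining as it is. Set the exposure on the necks themselves, and keep it short enough that scar clusters on older mothers don't flare over them. If the whole wall is distractingly bright, wash once or twice more in water or PBS, or halve the dye. Cells lying on their sides are the easiest to score, and a thin agarose pad helps hold them there.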